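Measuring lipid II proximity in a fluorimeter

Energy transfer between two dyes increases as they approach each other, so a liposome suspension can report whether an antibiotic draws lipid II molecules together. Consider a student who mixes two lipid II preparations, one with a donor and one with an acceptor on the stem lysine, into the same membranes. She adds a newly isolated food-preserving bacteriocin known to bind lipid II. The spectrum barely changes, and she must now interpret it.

A quick verdict of "no clustering" could mistake an effect of the dyes for a property of the bacteriocin. Both dyes occupy the pentapeptide, where they may obstruct a ligand that uses the stem, even if the lysine side chain seems dispensable. Unless membrane data exclude stem involvement, attach each dye to the distal end of the isoprenyl tail and measure again. How often such interference occurs is unknown, so verify the answer without dyes, using atomic force microscopy to compare treated bilayers containing 1 mol% native lipid II with those containing none.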